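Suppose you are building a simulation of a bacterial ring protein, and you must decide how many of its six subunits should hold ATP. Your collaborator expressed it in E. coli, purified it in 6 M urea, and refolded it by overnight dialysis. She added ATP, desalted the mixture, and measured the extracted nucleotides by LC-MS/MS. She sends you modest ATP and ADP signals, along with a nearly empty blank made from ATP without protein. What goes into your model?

Before choosing, ask her to process the same batch without adding ATP. Nucleotides from E. coli can survive urea and dialysis, and her blank cannot reveal them because they travel with the protein. For each nucleotide, subtract her blank from her sample, and subtract a buffer blank from the new control. Divide each result by its own moles of recovered subunit. The first ratio is total occupancy, the second is baseline, and their difference is what incubation added. Evidence for such retention is limited and suggests traces, but with modest signals, you need all three numbers before filling any sites.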